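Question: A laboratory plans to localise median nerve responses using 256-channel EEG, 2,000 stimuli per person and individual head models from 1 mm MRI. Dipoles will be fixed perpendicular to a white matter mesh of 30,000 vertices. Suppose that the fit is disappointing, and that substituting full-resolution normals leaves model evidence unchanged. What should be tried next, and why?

Model answer: The substitution sharpens an existing description without changing what is described. Such adjustments can be too slight to show in the data, so their failure doesn't clear the parameter concerned. Restored white-surface normals turn by only about 10°, as do patch-averaged ones, making averaging a poor next choice. Neither helps in MEG, probably because errors below about 15° go undetected. Giving up on orientation now would be premature.

I would try link vectors, which run between corresponding white and pial vertices, differ from the normals by about 25°, and generally improve MEG fit. I would keep both meshes paired during decimation, rebuild the lead fields, and look for a free energy gain above 3.

A benefit in EEG is only a conjecture. To see whether it is detectable, I would simulate sources at the recorded noise level, tilt them in 7° increments, and check that free energy drops by 3 before the tilt reaches the link vectors' mean angle.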